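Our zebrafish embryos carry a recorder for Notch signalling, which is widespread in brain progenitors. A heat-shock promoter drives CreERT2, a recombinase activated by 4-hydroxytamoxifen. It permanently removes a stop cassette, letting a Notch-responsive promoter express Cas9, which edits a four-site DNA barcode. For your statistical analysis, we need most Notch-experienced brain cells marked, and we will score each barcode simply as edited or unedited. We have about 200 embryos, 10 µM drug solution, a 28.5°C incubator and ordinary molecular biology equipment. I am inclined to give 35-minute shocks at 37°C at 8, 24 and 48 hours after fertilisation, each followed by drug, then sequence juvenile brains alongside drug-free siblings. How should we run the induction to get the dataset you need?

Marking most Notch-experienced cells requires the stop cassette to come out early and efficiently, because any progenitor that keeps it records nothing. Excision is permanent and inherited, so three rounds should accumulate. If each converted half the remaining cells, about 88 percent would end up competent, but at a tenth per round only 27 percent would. Your goal hangs on that unknown rate, and a heat-shock promoter offers only fleeting bursts of recombinase. At a tenth per round, seventeen rounds would reach about 83 percent, so can we afford many more? Arithmetic cannot supply the true rate or the embryos' tolerance. It took experiment to find that three separated shocks usually mark a minority, whereas rapid cycling in drug marks most and is well tolerated.

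Keep the 8-hour shock, followed by 10 µM drug overnight. From 24 hours, hold each embryo in a PCR tube containing 100 µl of that solution, and program a thermocycler, lid heating off, for 16 rounds of 25 minutes at 37°C and 45 minutes at 28.5°C. Replace the drug after round four. Around 48 hours, transfer to dishes of drug for four hours, then wash and raise. Support for these exact settings is limited, so compare a few three-day heads with single-shock and drug-free siblings. Retain short amplicons too, because cycling enlarges deletions. I expect majority marking, though your line may differ.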